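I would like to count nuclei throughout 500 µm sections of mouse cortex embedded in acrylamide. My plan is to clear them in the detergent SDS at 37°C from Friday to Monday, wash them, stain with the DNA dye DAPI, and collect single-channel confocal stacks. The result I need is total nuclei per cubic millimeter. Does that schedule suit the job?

Rearranging your weekend to shorten the clearing would fix a problem you don't have. In mouse cortex prepared this way, a third day in SDS makes 18-hour antibody stains for neurons (NeuN) and vessels (Glut1) shallower than two days does. That result varies between labs, so antibody users should compare clearing times for themselves. Your only label, however, is DAPI, which looks the same after two or three days in this preparation. Clear until Monday, wash, stain and count your nuclei as planned.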